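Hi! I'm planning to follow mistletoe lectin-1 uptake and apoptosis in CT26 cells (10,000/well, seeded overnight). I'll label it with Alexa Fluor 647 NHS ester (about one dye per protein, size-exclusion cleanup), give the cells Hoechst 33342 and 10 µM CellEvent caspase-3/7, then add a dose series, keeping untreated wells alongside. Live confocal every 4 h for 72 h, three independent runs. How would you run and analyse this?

If I imagine this misleading me despite healthy untreated wells, I arrive at the labelling, which those wells never test. Could the dye obstruct galactose binding or disturb folding? Random labelling leaves roughly a third of the molecules unlabelled, so they could kill while I tracked impaired ones. However, one small dye distributed among many surface amines would have to hit a critical site unusually often. I think that unlikely, and a native lectin dose series plus lactose competition would check potency and uptake specificity.

I also wonder whether repeatedly illuminated Hoechst could sensitise cells to the lectin. Nineteen gentle exposures at roughly 0.1 µg/ml should contribute little, and treated wells stained only at the end would reveal any shift.

I'd therefore run your plan at 37 °C with humidity and CO₂, adding frames during the first two hours to catch entry. I'd segment cells, measure background-subtracted intracellular Alexa 647, and plot caspase-positive fractions alongside total counts, since dying cells detach. I'd fit an EC50 per run at times before untreated wells become confluent. I expect surface binding, then intracellular puncta, then caspase activation that comes earlier at higher doses.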